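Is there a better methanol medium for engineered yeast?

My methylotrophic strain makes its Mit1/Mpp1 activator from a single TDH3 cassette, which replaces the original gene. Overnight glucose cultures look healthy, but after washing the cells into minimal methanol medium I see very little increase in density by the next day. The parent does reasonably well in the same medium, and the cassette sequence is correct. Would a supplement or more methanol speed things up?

Since the parent grows, suspect an activator shortage before changing the recipe. TDH3 (GAP) is considered strong, but it misses the large boost that methanol gives the native gene. One cassette leaves the pathway underexpressed, which means sluggish growth for Komagataella phaffii and no growth for Candida boidinii.

Set up verified strains carrying one, two and three cassettes, plus a native-promoter complement. Check activator, alcohol oxidase, DAS and FLD1 RNA just before the switch and at each of the next four hours. Express everything relative to ACT1 and to the complement on glucose, then see which strains keep pace with the induced complement.

Give the cultures several days, testing supernatants with Nash reagent along the way. Formaldehyde that lingers points to unbalanced metabolism, although it is not proven to cause the slow growth. A stalled culture with none is probably oxidizing little methanol.

Settle on the smallest copy number that grows and clears formaldehyde like the complement. There is too little evidence to promise that one will, especially in C. boidinii. Even with growth rescued, you need the native promoter for a normal response to methanol concentration.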